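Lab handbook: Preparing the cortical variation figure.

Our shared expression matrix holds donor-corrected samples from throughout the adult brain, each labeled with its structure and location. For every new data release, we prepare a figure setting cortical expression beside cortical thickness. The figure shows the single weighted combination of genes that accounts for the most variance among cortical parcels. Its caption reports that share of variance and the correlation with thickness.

1. Confirm the quantity requested. Noncortical tissue can help when partial least squares is used to learn positional axes spanning the brain. This figure asks for maximum variance within cortex, which by definition is the first cortical principal component.
2. Select cortical samples and average them by parcel, because including other structures would let their differences dominate the component.
3. Center each gene, run ordinary PCA, and report the first component's variance fraction.
4. Correlate its scores with thickness, using a spin test because neighboring parcels are not independent.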